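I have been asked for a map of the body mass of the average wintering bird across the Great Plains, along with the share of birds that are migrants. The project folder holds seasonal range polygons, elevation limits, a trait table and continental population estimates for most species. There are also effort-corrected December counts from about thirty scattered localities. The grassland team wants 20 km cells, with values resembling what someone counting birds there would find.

My first thought was to turn population divided by range area into a density. But that spreads each species evenly, so a blackbird that gathers in a few huge roosts would dominate cells where it is scarce. And what would I be correcting? Omitting abundance biases a mean only if abundance covaries with the trait, and for winter birds the local link with mass can be almost nil.

So I will count each species once. I'll trim winter ranges by elevation and overlay them on an equal-area grid, keeping species without population estimates. For a cell with S species, mean log mass is Σlog(mass)/S, and the migrant share is the number of full migrants divided by S. Nomads and altitudinal migrants get their own categories.

Within each locality, I'll check whether log abundance relates to either trait. Then I'll regress mapped values on count-weighted values from widely spaced, held-out localities, reporting R² and slope. Density weights get used only for a metric they improve on identical species sets. I should warn the team that gradients may look less than half as steep as they are.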